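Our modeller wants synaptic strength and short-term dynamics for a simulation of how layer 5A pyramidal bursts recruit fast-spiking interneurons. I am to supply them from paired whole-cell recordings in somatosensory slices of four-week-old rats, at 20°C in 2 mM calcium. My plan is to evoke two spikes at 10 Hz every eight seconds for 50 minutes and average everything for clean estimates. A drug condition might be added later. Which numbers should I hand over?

The simulation depends on whether the second response exceeds the first, and my grand average would blur exactly that. In rat somatosensory layer 5A pairs, the first response nearly doubles during 20–30 minutes of recording as the pyramidal cell comes to release more transmitter. The second-to-first ratio falls, and most of the facilitation present at four weeks disappears. Averaging everything would give the modeller an overly strong synapse that favours the start of a burst. I could generally pool like that for layer 2/3 pairs, which stay steady.

What matters most is catching the beginning. I'll patch the interneuron first, note when I enter the pyramidal cell, and record straight away. Holding a pyramidal cell while hunting for partners could cost me that window.

About five pairs will run untreated for the full 50 minutes, with access resistance within 15%, so I can compare their first and last ten minutes. Any drug condition will follow the plateau, against equally timed and stimulated controls. For the main model, I'll hand over amplitudes, failure rates and ratios from the first ten minutes only.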